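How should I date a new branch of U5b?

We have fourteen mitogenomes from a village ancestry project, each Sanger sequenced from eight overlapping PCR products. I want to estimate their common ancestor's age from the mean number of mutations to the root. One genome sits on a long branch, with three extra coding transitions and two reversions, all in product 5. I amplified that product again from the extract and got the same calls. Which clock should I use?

Best answer: Before choosing a clock, establish that this genome belongs in your tree. Changes confined to one product suggest two people's DNA. Your repeat supports product 5 but says nothing about the other seven. Usually the odd product is the stray, but if yours is the only correct one, this person may not be U5b at all.

Look for a lineage that explains product 5, including among your other samples. Total the conflicts against each lineage, ignoring private variants. Coding transversions and indels count 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable repeat lengths 0. Investigate if the smaller total reaches 3, and strongly suspect a mosaic at 6.

Most importantly, return to the original extract and amplify at least one other product containing sites that separate the lineages. If it changes, resequence the whole genome and look for a reciprocal swap. If fresh reads from both sides reproduce and fit one lineage, keep the private variants. If two lineages persist, investigate contamination or nuclear copies. Then rebuild the tree and date it.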